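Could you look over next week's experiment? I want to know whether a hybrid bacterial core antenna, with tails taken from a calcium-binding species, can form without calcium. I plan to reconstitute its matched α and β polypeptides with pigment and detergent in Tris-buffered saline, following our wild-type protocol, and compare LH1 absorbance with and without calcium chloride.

Drop the saline. Such hybrids can lose all detectable calcium-free assembly at just 0.06 M ionic strength, so calcium looks essential when it merely helps. If yours shares that sensitivity, your protocol would mislead you, however well it suits wild type. Aim near 0.02 M using 50 mM Tris, pH 8.5, and avoid phosphate, which precipitates calcium. Compare no addition, 5 mM CaCl₂, and 15 mM NaCl as its ionic-strength match. If LH1 forms without calcium, call any gain enhancement. Otherwise, report no detectable calcium-free assembly at that ionic strength.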